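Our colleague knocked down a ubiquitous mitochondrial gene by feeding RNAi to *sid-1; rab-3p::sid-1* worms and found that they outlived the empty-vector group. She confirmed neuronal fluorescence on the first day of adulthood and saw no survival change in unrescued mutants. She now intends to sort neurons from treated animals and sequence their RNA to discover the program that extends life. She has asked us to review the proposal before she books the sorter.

The promoter was checked on day 1, but survival was followed for weeks. From about adult day 5, *rab-3* transgenes can express in the intestine, where restored SID-1 could permit knockdown. Unrescued mutants cannot expose that leak. The benefit may therefore originate in neurons, gut or both, and she could end up sequencing the wrong cells. Evidence for leakage covers only a few lines, so she should measure reporter silencing in both tissues in her own aged worms. She should also test survival after intestinal knockdown with *nhx-2p::rde-1* before choosing what to sort.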